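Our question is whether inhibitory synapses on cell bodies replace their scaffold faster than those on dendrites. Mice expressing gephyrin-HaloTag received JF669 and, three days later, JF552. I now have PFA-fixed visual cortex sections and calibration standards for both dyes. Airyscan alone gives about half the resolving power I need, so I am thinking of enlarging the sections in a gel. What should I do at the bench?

You can double the tissue's dimensions in a day, with no protease or heated SDS. Either treatment could let gephyrin escape the gel and carry your dyes away, however firmly they are bound to the tag.

Begin with 1 hour of anchoring in acryloyl-X, diluted to 0.033 mg/ml in PBS. Make up 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide in PBS, adding 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml of both TEMED and APS. Agitate the sections in this on ice for 30 minutes, then incubate in chambers at 37°C for 1 hour. Cut away spare gel and go directly to pure water, using three changes of 1 hour each. With this formulation, undigested cortex settles at around twofold, whereas PBS would leave you short.

Because other groups have had uneven success in water, commit just one section initially. Measure its enlargement, look for splits or warping, and verify that integrated fluorescence above background is preserved in matching regions. Then image the rest, and use your standards to convert both channels to concentrations before comparing synapses.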